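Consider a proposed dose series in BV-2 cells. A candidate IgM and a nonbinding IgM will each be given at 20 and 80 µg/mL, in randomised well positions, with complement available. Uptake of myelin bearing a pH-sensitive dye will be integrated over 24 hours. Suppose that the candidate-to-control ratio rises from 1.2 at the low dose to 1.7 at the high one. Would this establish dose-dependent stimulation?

Evaporation at the plate edge is a familiar source of false trends, but randomisation keeps it from systematically following dose. More important is that the yardstick changes along with the thing measured. When a comparator is titrated in step with a treatment, its own dose response enters the ratio upside down, so that growing inhibition reads as growing activation.

In this design the candidate could remain at basal uptake throughout, while the nonbinding IgM fell to about 83% and then 59% of basal. Those hypothetical values give the same ratios. A persuasive dose response would then be assigned to the wrong antibody.

Stimulation would therefore remain unproven. Isotype IgM is not reliably inert, and can bring day-long myelin uptake below that of vehicle-treated cells, though how widely this holds across products is unknown. Include vehicle wells with cells and myelin on all plates, express each antibody relative to them, and test each dose slope against zero over three or more independent experiments. If the control departs from vehicle, try a second nonbinding IgM. The candidate counts as a stimulator when its confidence interval against vehicle lies above 1, and as a specific one when its interval against the isotype also does.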